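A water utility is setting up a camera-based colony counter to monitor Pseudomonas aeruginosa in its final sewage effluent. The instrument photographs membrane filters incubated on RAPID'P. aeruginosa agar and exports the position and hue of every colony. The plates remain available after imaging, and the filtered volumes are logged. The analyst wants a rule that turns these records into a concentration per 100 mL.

A colony enters the count by growing on the membrane and showing an accepted colour, so the rule must deal with both events.

Take colour first. Most P. aeruginosa colonies from effluent have a brown tinge, whereas purely blue or green ones mostly belong to other species. A window set to the manufacturer's blue-green therefore misses most targets. It must include brown.

Now take growth. The camera sees organisms that grew on a filter among neighbours, and some cannot grow directly on the agar. The filter may hold back selective agents, or neighbours may feed them, but both explanations are untested. True P. aeruginosa nearly always grows either way.

If roughly two thirds of candidates are true, and roughly three quarters regrow on bare agar, the true share among survivors is about (2/3)/(3/4), or nine tenths. This gives the procedure.

1. Incubate membranes at 41.5 °C for 21 ± 3 hours, and image those bearing 10–80 colonies.
2. Flag blue, green, brown and mixed hues.
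3. Restreak every flagged colony directly on the same agar, up to eight per plate, and repeat the incubation.
4. Count those regrowing in an accepted colour as R. For V mL of original sample filtered, report 100 × R/V per 100 mL.
5. Identify any isolates destined for a collection by MALDI-TOF.

The fractions rest on limited evidence, so check them locally. Identify every colony on several membranes, streaking each on non-selective agar too so that failures can be named. Tally true and false positives (TP, FP) and negatives (TN, FN). Before and after restreaking, calculate sensitivity as TP/(TP+FN), specificity as TN/(TN+FP) and the false share as FP/(TP+FP). The false share should drop steeply with little change in sensitivity. Repeat this check before using another medium or temperature.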